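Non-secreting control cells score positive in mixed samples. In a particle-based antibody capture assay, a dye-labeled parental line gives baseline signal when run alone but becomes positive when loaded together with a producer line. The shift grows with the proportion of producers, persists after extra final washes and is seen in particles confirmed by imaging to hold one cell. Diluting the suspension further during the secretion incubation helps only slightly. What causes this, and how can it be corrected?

The likeliest cause is cross-talk: antibody from producers is captured on neighboring particles, where it binds too tightly to wash off. Since dilution during incubation barely helps, suspect transfer during loading first.

- Producers may carry in antibody and keep releasing some while crowded with particles, even on ice. Wash cells two or three times in cold medium, then add soluble anti-IgG before they meet the particles to intercept stray antibody. Start around 25 µg/mL in the cell suspension, unconjugated so it cannot bind streptavidin. Load at 4°C if cell binding allows, then promptly strain and rinse away unbound cells and blocker before warming, when it would compete for true signal.
- Particles may settle during incubation, leaving them close together whatever the volume. Rotate them gently and compare 15, 30 and 60 minutes, choosing the shortest time that resolves producers.
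- Antibody may be saturating its home particle and escaping. Increase the capture coating and reduce the producer fraction.

To locate the transfer, stain one aliquot straight after loading. If parental cells are already positive, fix the loading step. Otherwise, load the lines separately and combine them only for incubation to confirm that it happens there. Empty particles should brighten too, making them a useful background monitor.

The blocker's benefit and best dose may vary between cell lines, so load with and without it. Parental signal should fall while producers stay bright. The fallback for incubation cross-talk is to emulsify the particles in fluorinated oil with surfactant. Either way, set gates on parental cells within the mixed sample.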